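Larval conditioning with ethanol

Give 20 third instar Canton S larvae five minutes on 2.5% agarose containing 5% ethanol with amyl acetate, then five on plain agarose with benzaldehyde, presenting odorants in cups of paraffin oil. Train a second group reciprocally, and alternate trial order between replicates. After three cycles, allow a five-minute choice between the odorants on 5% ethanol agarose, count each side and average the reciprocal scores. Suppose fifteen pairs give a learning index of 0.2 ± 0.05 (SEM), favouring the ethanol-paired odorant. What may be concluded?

The larvae formed an appetitive association, with 5% ethanol acting as a reward under these conditions. The index is four standard errors above zero, giving a 95% confidence interval of roughly 0.09 to 0.31.

Ethanol has its own smell and might shift attraction to either odorant, but to create this score it would have to shift the two groups in opposite directions. Both receive the same ethanol and odorant exposure and choose on the same ethanol substrate, so any such bias cancels when the reciprocal scores are averaged. Trial order is also balanced. The groups differ only in which odorant accompanied ethanol, and their choices follow that pairing.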